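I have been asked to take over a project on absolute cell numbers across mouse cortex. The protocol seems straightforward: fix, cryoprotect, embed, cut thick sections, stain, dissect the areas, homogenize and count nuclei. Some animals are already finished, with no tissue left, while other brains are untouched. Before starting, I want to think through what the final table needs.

What would tell me that the nuclei in the brain actually reached the tube? Matching aliquots only show that I sample consistently. Skipping washes and gathering every scrap prove nothing either, since this much cutting and handling can still leave totals 25-30% short. Allowing for the blade would restore just a few percent.

I need a reference that bypasses the sectioning, so I will keep one side of every remaining brain uncut and count its cortex whole. Borders and white matter must match, or I will mistake anatomy for loss. For each mouse, I will divide the intact count by the sum of its areas and scale each area by that ratio before averaging. My table will show raw counts and ratios too.

The scaled sums will match automatically, so my real checks are similar ratios across mice and intact totals consistent with independent counts. I am still assuming symmetry and even loss.

For the finished animals, provided they were cut at 200 μm, I will pencil in 1.4, allow at least 1.25-1.6, and mark it as borrowed. That figure has slender support, so my own calibration should replace it.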